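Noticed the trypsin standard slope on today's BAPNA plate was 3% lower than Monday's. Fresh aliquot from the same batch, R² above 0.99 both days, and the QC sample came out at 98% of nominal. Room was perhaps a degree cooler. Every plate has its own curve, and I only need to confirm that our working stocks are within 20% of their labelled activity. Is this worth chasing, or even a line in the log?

It isn't worth chasing. A 3% change in slope is ordinary day-to-day variation for a BAPNA assay, and a room one degree cooler could account for it, as could pipetting or the fresh aliquot.

Each plate has its own curve, so anything affecting standards and samples equally cancels out. Your QC at 98% confirms that the calibration worked, with plenty of margin for a 20% limit.

Record the slope, R² and QC result as you normally would, with no special note, and go ahead with today's stock results.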